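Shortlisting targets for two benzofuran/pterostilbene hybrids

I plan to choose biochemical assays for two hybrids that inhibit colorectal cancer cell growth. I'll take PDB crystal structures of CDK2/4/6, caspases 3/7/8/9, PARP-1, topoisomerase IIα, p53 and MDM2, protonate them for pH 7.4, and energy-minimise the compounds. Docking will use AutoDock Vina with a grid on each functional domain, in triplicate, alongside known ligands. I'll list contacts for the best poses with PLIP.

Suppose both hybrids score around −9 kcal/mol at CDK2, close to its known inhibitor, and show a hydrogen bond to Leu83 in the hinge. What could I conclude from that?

I first wonder whether the poses could be artefacts of Vina's approximate search. CDK2 has a well-defined ATP pocket, and these hybrids should be fairly rigid, so sampling is unlikely to be the main limitation. Leu83 is also the hinge residue that many real inhibitors engage. Since known ligands are already being docked, I can check that a crystallographic inhibitor returns to within about 2 Å of its observed pose. That would support the setup, although the hybrids' contacts remain predictions.

The scores deserve less weight. Vina's error is roughly 2 kcal/mol, or about thirtyfold in affinity, and flat aromatic molecules often score well in kinase pockets. That prevents me from inferring equal potency or ranking unrelated proteins by raw score, but choosing an assay only requires a credible candidate.

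I'd conclude that both hybrids plausibly fit CDK2's ATP site and that CDK2 belongs on the shortlist. The result doesn't yet establish binding, selectivity or the cause of growth inhibition. I'd go ahead with a CDK2/cyclin A or E dose-response assay, using the known inhibitor as the control, and test ATP competition if either hybrid is active.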